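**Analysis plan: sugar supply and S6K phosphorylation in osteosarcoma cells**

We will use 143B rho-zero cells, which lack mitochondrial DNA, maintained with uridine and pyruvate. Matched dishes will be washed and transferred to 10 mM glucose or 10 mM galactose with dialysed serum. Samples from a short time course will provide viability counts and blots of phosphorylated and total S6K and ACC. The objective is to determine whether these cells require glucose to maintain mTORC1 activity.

The conventional analysis treats galactose as glucose deprivation, which is misleading when cells compensate through respiration. In LPS-activated dendritic cells, for example, that compensation holds AMPK off and preserves mTORC1 activity, so glucose has to be reduced without a substitute to expose the dependence.

Our cells have no mitochondrial DNA and cannot make ATP by oxidative phosphorylation. Respiratory rescue is therefore unavailable, and we will analyse the galactose dishes as the deprived condition, as designed.

For each sample, we will divide pS6K by total S6K and pACC by total ACC. Each galactose value will be expressed relative to the glucose dish from the same experiment and time point. Independent experiments will be the unit of replication. A dish given 20 nM rapamycin will define the inhibited signal.

Reduced S6K phosphorylation will be read as a glucose requirement, with raised ACC phosphorylation as evidence of energy stress. Because cells without respiration cannot survive long on galactose, only time points with preserved viability will be interpreted.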